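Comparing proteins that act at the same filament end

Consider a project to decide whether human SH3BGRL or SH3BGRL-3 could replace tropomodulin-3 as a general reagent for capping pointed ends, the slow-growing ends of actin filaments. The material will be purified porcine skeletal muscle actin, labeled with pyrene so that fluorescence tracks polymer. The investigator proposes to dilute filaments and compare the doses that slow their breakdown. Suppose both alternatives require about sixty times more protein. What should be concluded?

That result would establish only that they are weaker protectors of shrinking filaments. On purified skeletal muscle actin, both inhibit growth at roughly 100- to 250-fold lower concentrations than they need against breakdown. Tropomodulin-3 lacks this difference and is actually the less potent growth inhibitor. The mechanism is unresolved, but the practical consequence is that elongation needs its own measurement.

Begin with four final doses of each candidate: zero, 1/100, 1/10 and 1 times its breakdown midpoint, meaning the concentration that gives half-maximal inhibition. Use 0.2 µM tropomodulin-3 as the positive control. Incubate each with seeds made from 0.8 µM filamentous actin and 8 nM capping protein, which closes the fast-growing barbed ends. Supply 2 µM monomers (8% pyrene-labeled) in polymerization buffer and measure the initial rate of fluorescence increase.

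A candidate that needs about the full dose to halve growth can be described by one midpoint. Failure of every sample, including the positive control, calls for checking barbed-end capping. Failure of the candidate alone, or faster assembly, calls for microscopy, because both SH3BGRL proteins create new filaments at micromolar doses and these could conceal inhibition. If there are no extra filaments, the weakness against growth is real. Inhibition confined to micromolar doses warrants a sedimentation velocity test for monomer binding, although neither of these proteins detectably binds monomers.

When the low doses inhibit strongly, complete the comparison. Titrate the candidates and tropomodulin-3 in elongation from low nanomolar levels upward. Then titrate them in depolymerization by assembling 10 µM actin (20% labeled) with 0.1 µM capping protein, incubating with test protein, diluting to 0.5 µM actin and fitting exponential decays. Express each rate as a fraction of its control without test protein.

Tabulate both midpoints by assay. Choose reagents for blocking growth from the elongation column and reagents for preventing loss from the depolymerization column.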